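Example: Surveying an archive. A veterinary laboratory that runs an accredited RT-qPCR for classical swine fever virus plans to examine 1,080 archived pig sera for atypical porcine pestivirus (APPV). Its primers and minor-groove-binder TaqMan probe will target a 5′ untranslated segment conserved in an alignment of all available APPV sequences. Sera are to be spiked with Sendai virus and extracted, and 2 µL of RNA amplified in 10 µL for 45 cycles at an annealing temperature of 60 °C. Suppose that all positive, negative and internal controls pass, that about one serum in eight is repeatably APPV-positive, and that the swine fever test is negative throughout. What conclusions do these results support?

Your signal comes from cleavage of a probe bound between two primers, so a repeatable amplification curve needs a template matching all three. Primer dimers will not normally produce it, even over 45 cycles.

The first alternative I would consider is another pestivirus, since the 5′ untranslated region is relatively conserved and pigs can carry bovine viral diarrhoea or border disease virus. However, APPV is highly divergent from these and from swine fever virus, and a minor-groove-binder probe at 60 °C tolerates mismatches poorly. Cross-reaction is unlikely to account for about 135 positives.

Contamination could also mimic infection. If APPV were absent and carry-over affected one sample in eight, you would expect positive blanks and erratic, late signals, often clustered by plate. Clean controls and repeatable positives argue strongly against that. Sequencing a second genomic region from fresh extracts of a few sera would confirm identity and show which lineages are present.

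Some positives could be hidden. The Sendai spike checks extraction and inhibition, but it cannot reveal RNA lost during storage, and a small RNA input or an unknown variant may miss some infections. These effects would make your figure somewhat low without undermining the positives.

You can conclude that APPV RNA is detectable in about 12.5% of these sera, and that the virus was present in the sampled population at least as early as the oldest positive sample. There is no evidence of swine fever virus in the tested sera, and the negative results on APPV-positive samples show that these strains, at these loads, do not trigger your accredited assay. The figure measures detectable viral RNA at sampling, so it does not establish lifetime exposure or disease, and it extends to the wider pig population only as far as the archive is representative.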